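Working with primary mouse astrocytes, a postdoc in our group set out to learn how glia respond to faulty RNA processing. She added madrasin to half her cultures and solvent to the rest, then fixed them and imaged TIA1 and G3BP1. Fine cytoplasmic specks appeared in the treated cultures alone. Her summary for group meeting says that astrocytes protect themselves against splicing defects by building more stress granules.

TIA1 and G3BP1 gather in several kinds of assembly, so these images establish only that madrasin induces puncta containing them. In human cancer cells, its puncta lack eIF3b, eIF4B and RPS6 and survive cycloheximide and ISRIB, while splicing inhibition actually impairs canonical granule formation. Astrocytes may differ, so she must test both points and adjust doses.

To identify the specks, she should draw intensity profiles for each missing marker, with arsenite granules as the reference. Sister cultures should receive 100 μg/ml cycloheximide for 30 minutes or a 3-hour pretreatment with 5 μM ISRIB. She should also measure the phosphorylated fraction of eIF2α. No single result decides, because some stress granules lack eIF3 or bypass eIF2α.

Her claim of "more" needs a challenge, since quiet cultures cannot display a deficit. She should split both groups, give half 0.25 mM arsenite for the last 30 minutes, and compare granule size and positive-cell frequency after several pretreatment times. Before attributing anything to splicing, she should repeat this with pladienolide B and SF3B1 knockdown.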